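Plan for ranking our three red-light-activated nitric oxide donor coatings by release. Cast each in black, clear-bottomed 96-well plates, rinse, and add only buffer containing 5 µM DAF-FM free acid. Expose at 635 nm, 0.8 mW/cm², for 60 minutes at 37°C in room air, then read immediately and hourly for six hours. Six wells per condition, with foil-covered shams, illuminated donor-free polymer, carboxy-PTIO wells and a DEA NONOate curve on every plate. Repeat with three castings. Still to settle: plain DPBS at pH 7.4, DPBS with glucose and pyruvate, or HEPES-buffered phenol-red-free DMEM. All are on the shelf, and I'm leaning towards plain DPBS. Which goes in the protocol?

The nitric oxide starts in a film at the bottom of the well, and rinsing should remove loose donor that would otherwise release from solution. Anything liberated by warmth alone will appear in the foil-covered shams. Once in the liquid, NO has to be oxidised before DAF-FM can trap it, and room air supplies the oxygen. Some will escape into the headspace or end up as nitrite, so I would only ever count a fraction. With matching wells and volumes, that is acceptable for a ranking.

What the buffer can change is how much gets diverted on the way. DMEM brings amino acids and vitamins that can compete for the reactive intermediates, while HEPES can support peroxide and superoxide chemistry that consumes NO. Its riboflavin barely absorbs at 635 nm, so I am less worried about the lamp than about ambient light and the reader's blue excitation. Glucose and pyruvate are probably harmless, but there are no cells to feed. Phosphate holds pH 7.4 in air and offers very little for the intermediates to react with.

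Next comes the dye. The free acid needs no esterases, and neither it nor its fluorescent product absorbs appreciably in the red, so direct bleaching during exposure is unlikely. Polymer background is covered by the illuminated donor-free wells. The product is stable enough to accumulate over six hours, and the DEA NONOate curve on each plate will show whether readings are approaching the assay's ceiling. Three castings cover variation in the films themselves.

The one diversion that could mislead me is in the carboxy-PTIO wells. That scavenger turns NO into nitrogen dioxide, which can combine with remaining NO to nitrosate the dye. Depending on the ratio, fluorescence could persist or even rise, so I would not reject a coating just because those wells fail to go dark. This affects how I read one control, and richer medium would not cure it.

Plain DPBS at pH 7.4 goes in the protocol, with no buffer comparison needed first.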